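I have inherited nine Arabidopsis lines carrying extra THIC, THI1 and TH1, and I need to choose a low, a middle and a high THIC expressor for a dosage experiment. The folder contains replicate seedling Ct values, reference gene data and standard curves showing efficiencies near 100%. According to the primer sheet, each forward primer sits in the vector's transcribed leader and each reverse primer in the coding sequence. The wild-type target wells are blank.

I will rank the lines on the existing THIC values, normalized to the reference gene. I would hesitate if both primers lay inside the coding sequence. They would then pick up the plant's own transcripts too, and those can apparently sink far enough in multigene lines to make a good thiamin producer look like wild type. But these forward primers need the vector leader, and the empty wild-type wells show that native RNA is not being counted. I have no reason to redesign anything.

For each sample I will take target Ct minus reference Ct, then average across biological replicates. My calibrator will be the weakest line with convincing expression. Subtracting its average gives ΔΔCt, and 2^(−ΔΔCt) gives relative expression. I will do the same for THI1 and TH1 to make sure my candidates express all three inserts.

Then I can pick three lines whose THIC levels are separated by clearly more than the replicate scatter. I will label them by expression only, since how much thiamin each makes is a question for the dosage experiment.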